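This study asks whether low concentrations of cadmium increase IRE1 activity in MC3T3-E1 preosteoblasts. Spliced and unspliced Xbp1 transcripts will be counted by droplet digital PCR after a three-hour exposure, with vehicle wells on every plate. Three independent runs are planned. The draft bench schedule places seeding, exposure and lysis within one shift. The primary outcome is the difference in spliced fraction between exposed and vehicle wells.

The schedule will be amended, and only wells seeded at least 24 hours before exposure will enter the analysis. Passaging itself induces substantial Xbp1 splicing in these cells as they spread, with or without trypsin. It crests around six hours and resolves within a day. Droplet counting would faithfully include this background, and vehicle subtraction cannot be trusted because the responses may not add. We will report spliced copies divided by total Xbp1 copies for every group. If vehicle values exceed those of subconfluent cultures undisturbed for 48 hours, we will repeat with longer recovery.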